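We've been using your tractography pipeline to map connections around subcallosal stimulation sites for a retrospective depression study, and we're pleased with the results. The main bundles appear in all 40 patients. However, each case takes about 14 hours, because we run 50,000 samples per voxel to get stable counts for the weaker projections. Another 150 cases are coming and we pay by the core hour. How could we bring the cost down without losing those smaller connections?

I'd test 10,000 samples per voxel, and move to GPU tracking if you can. Tracking time scales roughly with sample count, so that reduction alone could bring 14 hours down to about three, if tracking dominates. Check the stage timings first, because preprocessing and model fitting won't shrink.

Use your finished cases as the benchmark. Pick six to eight, including those with the weakest projections, and rerun them at 5,000, 10,000 and 20,000 samples with two random seeds, reusing the fitted models. Compare normalised connection strengths and patient rankings with the 50,000 results, and choose the lowest setting that meets a tolerance fixed beforehand, such as 10 percent for the weak projections. Sampling error is roughly one over the square root of the number of streamlines reaching a target, so 100 hits gives about 10 percent and 400 gives 5 percent. Your existing counts will therefore predict much of this for free.

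If only some cases need heavy sampling, run batches of 5,000 with different seeds, and stop when the weakest projection of interest has a few hundred hits or you reach 50,000. Divide counts by the total samples launched, and express thresholds as fractions too, so that cases remain comparable.

If your tracking step uses FSL's probtrackx2, its GPU version is often tens of times faster and may let you keep all 50,000 samples for less money. Price one case and confirm agreement with the CPU output. On CPUs, check that you aren't paying for idle cores, since probtrackx2 is single-threaded. Discounted interruptible instances also suit short batches well.

You can save more by seeding only the stimulation volumes, tracking overlapping voxels once and collecting all targets in one run. I'd leave step size, curvature and the fibre model alone, because changing them alters which pathways you find. Once you've settled on a method, process the original 40 the same way, so that a pipeline difference can't masquerade as a clinical effect.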